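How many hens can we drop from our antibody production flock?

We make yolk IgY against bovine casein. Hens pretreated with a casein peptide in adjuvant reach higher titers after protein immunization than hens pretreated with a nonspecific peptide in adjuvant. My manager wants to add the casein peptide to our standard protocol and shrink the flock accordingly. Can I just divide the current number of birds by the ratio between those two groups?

Keep your hens for now, because that ratio may reflect a loss in the comparison birds. Nonspecific peptides can cut subsequent titers to about a third, even when they lack homology and initially provoke nothing detectable. Support for this is sparse and comes from mice, so check it in hens.

Run casein peptide, nonspecific peptide and adjuvant-only pretreatments together, followed by identical casein immunizations. Compare log10 titers using Tukey intervals. Credit the casein peptide only if it outperforms both. Include your standard protocol too, and base any flock reduction on the yield gained over that.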